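It is easy to misread every effect of the mouse gene-deletion line Aldh1l1-CreERT2 as an astrocyte effect. The line also acts in Schwann cells, which wrap nerves in the tongue, so astrocytes can get credit for changes arising there.

Likewise, helper T cells bearing CD25 and CD127 are mostly conventional in blood, but can resemble regulatory cells in breast tumours, possibly through conversion. Both labels cover more than their reputations suggest.

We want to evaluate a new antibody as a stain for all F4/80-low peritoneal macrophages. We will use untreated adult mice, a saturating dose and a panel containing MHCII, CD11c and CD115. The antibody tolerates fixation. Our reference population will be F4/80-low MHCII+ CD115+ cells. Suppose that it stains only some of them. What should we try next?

The reference rests on one identifying marker, so any other cells sharing it will lend their properties to the group.

- **Trusted label:** CD115 matches the Aldh1l1 driver and the blood rule.
- **Unexpected members:** Dendritic cells match the Schwann cells and the regulatory-like cells.
- **False attribution:** Unstained dendritic cells would look like missed macrophages, and a good antibody might be discarded.

Rebuild the reference first. In the resting peritoneum, its CD11c+ portion mixes monocyte-derived macrophages with apparent conventional dendritic cells. CD64 fails to divide them, and CD206 does so incompletely. After surface staining, fix, permeabilise and stain RELMα against a fluorescence-minus-one control. Count RELMα+ double positives as macrophages, together with all CD115+ CD11c− cells, and move RELMα− double positives to the dendritic cells. Then rescore the antibody. If mixing explains the disappointment, the unstained cells should fall mainly in the group you moved.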